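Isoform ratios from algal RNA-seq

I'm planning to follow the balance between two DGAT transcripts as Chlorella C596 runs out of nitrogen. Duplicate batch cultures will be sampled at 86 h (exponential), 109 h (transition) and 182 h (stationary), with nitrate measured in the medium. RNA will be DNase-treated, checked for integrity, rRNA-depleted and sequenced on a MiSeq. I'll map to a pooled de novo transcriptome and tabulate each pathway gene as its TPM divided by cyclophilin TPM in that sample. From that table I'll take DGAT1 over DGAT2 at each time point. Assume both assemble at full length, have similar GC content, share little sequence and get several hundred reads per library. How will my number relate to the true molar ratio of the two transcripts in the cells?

Cyclophilin could change during nitrogen starvation, which would distort each gene's individual normalised profile. However, both DGAT values in a sample are divided by the same cyclophilin TPM, so it cancels exactly. What remains is DGAT1 TPM over DGAT2 TPM, which is already corrected for transcript length.

Handling matters only if it treats the two transcripts differently. Extraction and DNase treatment should affect them alike, and rRNA depletion avoids selection by poly(A) tail length. Depletion probes would need substantial chance complementarity to remove one DGAT, which is unlikely. Fragmentation, priming and PCR have sequence preferences, but these largely average out over intact, full-length transcripts of similar GC content. Low sequence similarity makes cross-mapping negligible.

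Counting noise is also modest. Several hundred reads per transcript give roughly 5 to 10% relative standard error in each ratio, enough to obscure small shifts but not a twofold change.

The number should therefore approximate the true molar ratio of DGAT1 to DGAT2 transcripts, averaged over the sampled cells at each time point, regardless of cyclophilin's behaviour. Any modest residual library bias should be similar across samples and largely cancel when time points are compared.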